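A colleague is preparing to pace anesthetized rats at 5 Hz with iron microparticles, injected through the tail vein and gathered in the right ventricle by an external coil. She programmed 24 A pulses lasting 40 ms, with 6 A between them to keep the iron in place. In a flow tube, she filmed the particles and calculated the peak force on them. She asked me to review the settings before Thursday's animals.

Approving these settings on retention and force would pass a waveform that will probably capture almost no beats. Excitation seems to require particles to loosen and then strike the wall. At 6 A they stay pinned, so each pulse only presses them harder. She should use steady current for collection alone, then alternate 40 ms pulses with 160 ms at zero, confirming zero with a current probe. Some iron will wash away, and she should accept that loss. The impact explanation is inferred, so her real test is whether arterial pressure beats follow the pulses.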